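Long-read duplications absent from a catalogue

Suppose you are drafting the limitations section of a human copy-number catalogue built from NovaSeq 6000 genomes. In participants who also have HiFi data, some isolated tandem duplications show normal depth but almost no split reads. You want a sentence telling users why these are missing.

Split-read support requires both a distinctive junction and correct reads across it. Unsupported duplications more often lack the second, which normal depth cannot rule out.

Reconstruct and validate a few dozen alleles from HiFi reads, alongside supported controls. Test whether at least half the read-length breakpoint windows score better with the duplication than without. Remap the short reads to each allele and count crossings free of mismatches and indels.

Report uninformative junctions separately from distinctive but poorly read ones. If you cannot make both measurements, cite the long-read evidence and assign no cause.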